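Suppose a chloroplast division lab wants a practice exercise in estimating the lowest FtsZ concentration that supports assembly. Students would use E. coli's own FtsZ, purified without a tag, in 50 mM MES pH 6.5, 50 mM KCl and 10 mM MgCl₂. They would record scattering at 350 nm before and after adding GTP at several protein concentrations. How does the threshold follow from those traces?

Begin with conservation of protein. In cooperative assembly, the unassembled pool at steady state stays near a critical concentration, Cc. For a total concentration C above that value, the amount in polymer is C − Cc.

For long filaments of similar thickness, the added scattering is roughly proportional to polymer mass. Subtracting the baseline from the plateau therefore gives ΔS = k(C − Cc), where k depends on the instrument and filament structure.

This reasoning assumes that the protein starts out dissolved and available to assemble. That assumption fails at pH 6.5 for recombinant FtsZ1-2 and FtsZ2-1 from the moss Physcomitrella, which aggregate at acidic or neutral pH and at higher salt, and are assembled at pH 10 instead. The students' protein, however, is the bacterium's own FtsZ. It stays soluble and polymerizes with GTP in this conventional MES buffer, so the relation applies.

Run the exercise as planned. Fit the rising points to ΔS = mC + b, and report the concentration-axis intercept, Cc = −b/m.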